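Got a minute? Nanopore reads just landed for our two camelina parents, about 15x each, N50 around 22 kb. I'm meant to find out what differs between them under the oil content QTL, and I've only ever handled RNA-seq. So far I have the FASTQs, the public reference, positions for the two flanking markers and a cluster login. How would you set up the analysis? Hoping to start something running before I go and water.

Get both parents mapping now, against the whole reference, so reads from camelina's other two subgenomes don't pile onto your QTL. Submit this for each parent with 16 CPUs, 64 GB and 12 hours, after loading minimap2 and samtools:

`minimap2 -ax map-ont --secondary=no -t 16 ref.fa p1.fastq.gz | samtools sort -o p1.bam - && samtools index p1.bam`

Check that it's survived the first minute, then go and water.

Afterwards, confirm that your marker positions come from this reference version. Run mosdepth in windows over the interval and its homoeologues, dividing by the chromosome average, since even cleanly segregating markers can sit in a segment one parent has lost. A stretch near zero suggests deletion or, if a homoeologue's depth doubles, replacement by that copy. Check for reads switching subgenome at the borders.

Call small variants across the interval with Clair3, using the model matching your basecaller, and structural variants with Sniffles2. Keep sites where the parents differ, annotate them with SnpEff and the reference's gene annotation, and inspect the best in IGV. Be wary of homopolymer indels, and of clustered heterozygous calls, which in inbreds usually mean mismapping.

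I'd also assemble each parent with Flye (`--nano-hq` for recent chemistry, on a high-memory node), since mapping can miss sequence the reference lacks. At 15x the interval may come in several contigs, so find them by aligning to the reference, then compare the parents directly. If it's too fragmented, the mapped calls will still give you a useful list.

Prioritise missing genes, disrupted coding sequences and promoter insertions, especially in genes expressed in developing seed, and confirm your favourites by PCR and Sanger sequencing.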